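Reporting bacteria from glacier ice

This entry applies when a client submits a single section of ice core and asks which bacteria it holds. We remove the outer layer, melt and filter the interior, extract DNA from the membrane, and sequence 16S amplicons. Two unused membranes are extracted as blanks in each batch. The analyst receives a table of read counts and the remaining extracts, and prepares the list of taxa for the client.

A list made by crossing off the blanks' taxa will credit the ice with bacteria from our reagents. Most such contaminants average one copy per PCR or fewer, so they can enter the ice reaction while missing both blanks.

1. Divide a blank extract into about five aliquots before PCR, and check that they share a dominant contaminant. Only one that arrives reliably can serve as a reference. Aliquots divided afterward conceal the randomness.
2. Discard clusters with fewer than 50 reads to clear away minor noise.
3. List the five most abundant contaminants in each blank, since the leader can vary.
4. Find which of these is most abundant in the ice, and call its abundance there C. This is the key step, because it measures background in the very reaction being judged.
5. Accept taxa above C, even if they are minor members of a blank. Chance contaminants seldom outgrow the dominant one.
6. Label taxa between 0.2 × C and C "likely present" only if every blank lacks them. Keep the qualifier, because strays occasionally approach C.
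7. Omit everything below 0.2 × C as indistinguishable from background. If C is 20%, this removes taxa under 4%. Expect to lose some scarce true residents.
8. If there is no consistent reference, measure load by qPCR, and accept the taxa only if it is substantial. Otherwise, run replicate PCRs and retain reproducible taxa that controls do not explain. Chance detections can dominate below roughly 1,000 to 10,000 copies per sample.
9. Calibrate for each reagent lot, because these defaults rest on limited evidence. Express taxa in each blank aliquot relative to its top contaminant, and put the cutoff where sporadic taxa multiply steeply. Verify it with a diluted, staggered mock community.
10. State the limits for the client. This procedure cannot resolve a resident that is also a dominant contaminant, identify contamination during drilling, or exclude transfer between samples.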